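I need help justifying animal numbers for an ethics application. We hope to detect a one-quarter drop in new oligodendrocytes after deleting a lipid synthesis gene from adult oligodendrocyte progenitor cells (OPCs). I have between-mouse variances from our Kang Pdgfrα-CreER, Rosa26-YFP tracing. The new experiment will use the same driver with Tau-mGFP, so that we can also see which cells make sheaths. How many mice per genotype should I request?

Request a pilot and two cohorts, because your proposed cross may yield nothing countable at any sample size. Kang is clean with Rosa26-YFP, yet with Tau-mGFP it can blanket gray and white matter in GFP, whether you wait a week or a month. Giving tamoxifen only once does not prevent this.

Budget the pilot for Rivers Pdgfrα-CreERT2 with Tau-mGFP, at days 7 and 30, plus vehicle and Cre-negative controls. These pairings are not widely tested, so make distinguishable cells your condition for continuing. Expect some OPCs to be labeled along with their offspring, and identify them with PDGFRα.

Size the Rivers tracing cohort from the pilot's variability. For 80% power at two-sided 5% significance, each group needs approximately 16 × (standard deviation ÷ difference)² mice. Rivers reaches about half of OPCs. If independently measured deletion suggests your effect will be halved, you need about four times as many animals.

Finally, justify a Kang cohort without Tau-mGFP to confirm the phenotype. Give 0.2 mg/mL EdU in water from day 7 for about 24 days, and power it on EdU-positive, CC1-positive density.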